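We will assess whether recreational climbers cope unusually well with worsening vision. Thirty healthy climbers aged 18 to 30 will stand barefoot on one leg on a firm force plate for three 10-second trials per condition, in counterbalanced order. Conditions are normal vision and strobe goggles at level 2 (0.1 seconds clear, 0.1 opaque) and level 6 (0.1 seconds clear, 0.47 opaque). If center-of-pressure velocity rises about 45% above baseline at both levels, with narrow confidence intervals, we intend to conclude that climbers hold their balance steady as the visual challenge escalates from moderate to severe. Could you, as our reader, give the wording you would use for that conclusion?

The proposed conclusion rests on the absence of a difference between two goggle settings, so it holds only if other causes of a flat response can be excluded. Imprecision is the first candidate, but narrow intervals largely remove it, provided they describe the paired difference between levels. Practice and fatigue could also mask a trend, although counterbalancing spreads both across conditions. Ten-second trials are short, yet three per condition in thirty people are adequate for mean velocity.

A mechanical ceiling is the next possibility, since sway can grow only so far before the raised foot comes down. Healthy young adults on a firm surface can generally tolerate increases well beyond 45%, so this is unlikely to explain the plateau.

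The stronger rival is that the challenge to balance never escalated. Level 2 gives five glimpses per second and is clear half the time, whereas level 6 gives fewer than two and is clear about 18% of the time. The settings differ physically, but postural control draws heavily on continuous visual motion, and level 2 may already disrupt most of the usable signal. Longer dark intervals would then have little left to remove. Alternatively, a glimpse of 0.1 seconds may supply similar help at either rate. Without an eyes-closed condition, neither setting can be placed between full vision and none, and the labels moderate and severe remain assumptions.

Either mechanism would produce the same plateau in people who have never climbed. Because only climbers are tested, nothing separates unusual coping from an ordinary response to these goggles. A 45% rise also shows that their balance was appreciably disturbed.

The recommended wording is: "In recreational climbers, center-of-pressure velocity rose about 45% above normal vision at both strobe settings, with little difference between them. Because the settings may disrupt useful vision similarly, and neither eyes-closed stance nor non-climbers were tested, this plateau does not establish resistance to increasing visual challenge or an advantage of climbing." That limit on interpretation is firm, although the cause of the plateau is unknown.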